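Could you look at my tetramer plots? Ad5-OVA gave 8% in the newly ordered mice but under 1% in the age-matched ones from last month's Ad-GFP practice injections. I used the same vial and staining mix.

The likeliest explanation is anti-vector immunity from the practice injections. Assuming the Ad-GFP was also Ad5, those mice have had a month to make neutralising antibodies and capsid-specific T cells, which cut OVA expression and blunt priming. Even one exposure can weaken the CD8 response, though the effect varies between labs, so check it in your mice. The 8% in fresh mice shows that your vector and stain work.

I can't see the plots here, but check that both groups have similar viability and CD8 counts, with gates set on an unimmunised control. If the practice mice came from another colony, confirm that they are H-2b, since the SIINFEKL tetramer needs Kb. Injection or thawing differences are mainly worth chasing if the groups were dosed separately.

The quickest confirmation is an ELISA on Ad5-coated plates, ideally using serum from before Ad5-OVA or from practice cagemates that never received it. Both immunised groups will now be making anti-Ad5 antibodies, so current sera are less informative.

For the repeat, use adenovirus-naive mice, about five per group, and report the practice animals separately as pre-exposed. If you must use them, switch to a serologically distinct vector such as ChAdOx1, or to OVA protein with poly(I:C), with matching controls. Waiting won't help much because the antibodies persist for months, and a higher dose only partly compensates. In future, practise with PBS and mark any vector exposure on the cage card.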